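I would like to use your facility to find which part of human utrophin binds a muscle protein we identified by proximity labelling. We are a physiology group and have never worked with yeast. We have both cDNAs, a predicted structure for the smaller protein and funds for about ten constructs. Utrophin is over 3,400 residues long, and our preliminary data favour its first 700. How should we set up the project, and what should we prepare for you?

We would test a small set of designed utrophin fragments against your protein by pairwise yeast two-hybrid. You need no yeast experience, as we would handle that side. Allow roughly two to three months, including cloning.

Proximity labelling also finds neighbours that never touch, so we would first confirm binding with four constructs: your protein and utrophin residues 1 to about 800, each as both bait and prey. Extending beyond 700 lets us finish at the end of a spectrin repeat, since partial repeats often misfold. We would check expression and self-activation, with empty vectors as negative controls.

If that works, we would make four fragments in the better orientation:

- The first would cover the actin-binding domain, roughly residues 1 to 260.
- The second would run from the first hinge through repeat 2.
- The third would cover repeats 2 and 3.
- The fourth would cover repeats 3 and 4.

The overlaps protect sites spanning two repeats. That leaves two constructs to narrow the hit or extend a fragment across a junction. You can expect to locate binding to one domain or a pair of repeats.

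If the long fragment is weak or negative, we would first use those two on a matched pair running from the second calponin-homology domain (CH2) through repeat 1, with and without CH2's first helix. That helix can mask nearby binding sites in the related β-spectrins. Utrophin may differ, and a cut domain can be sticky, so we would check any hit against an unrelated bait.

Please send us the following:

- We need about 5 µg of each sequence-verified plasmid, with its map and isoform accession.
- Include the predicted structure with its confidence scores, so we can choose boundaries and fusion ends.
- Summarise the evidence for the first 700 residues, and name any known partner of your protein that could serve as a positive control.
- Flag any transmembrane segments, signal peptide or required modifications, because the assay takes place in the yeast nucleus.

Hold off ordering DNA until we have agreed the boundaries. If both orientations and the CH2 pair are negative despite good expression, we would spend the remaining funds on co-immunoprecipitation in mammalian cells, including fragments from the rest of utrophin. That is also the better starting point if your protein needs a membrane, and a good way to confirm any yeast hit.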